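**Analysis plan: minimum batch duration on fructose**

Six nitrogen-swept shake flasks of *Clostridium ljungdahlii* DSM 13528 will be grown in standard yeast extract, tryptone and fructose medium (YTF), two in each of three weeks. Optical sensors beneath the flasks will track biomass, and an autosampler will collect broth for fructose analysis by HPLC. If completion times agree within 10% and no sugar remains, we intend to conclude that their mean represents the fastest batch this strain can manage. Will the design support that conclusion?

**Assessment.** It will not. Plain YTF leaves this strain short of iron, which makes its metabolic rate level off before the fructose is gone. Such batches are reproducible and run to completion, so both acceptance criteria can be met by a culture taking roughly twice as long as necessary.

**Revised design.** Each week, one actively growing preculture will seed two plain flasks and two containing 20 µM iron(II), supplied as 8 mg/L ammonium iron(II) sulfate hexahydrate. We will use 5 g/L fructose, 37°C and no pH control, conditions under which this dose eliminates the plateau. The pairing also checks our ingredient lots. Samples will be read for OD and pH as well as sugar.

**Analysis.** Fructose consumption rate will be calculated as the fall in concentration divided by the sampling interval. A rate that stays level over several intervals with sugar remaining will count as a plateau. Earlier completion with iron will be confirmed using iron(II) chloride.

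**Reporting.** Plain-flask times will be labelled as performance in YTF. Our statement of attainable batch duration will rest on supplemented cultures without a plateau.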